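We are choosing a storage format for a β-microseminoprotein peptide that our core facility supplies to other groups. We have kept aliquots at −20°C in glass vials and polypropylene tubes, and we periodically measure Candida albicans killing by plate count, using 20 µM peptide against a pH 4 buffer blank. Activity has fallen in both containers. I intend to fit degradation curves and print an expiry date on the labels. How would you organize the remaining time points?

Measure activity both with and without EDTA at every remaining time point. Your present curve cannot distinguish destroyed peptide from reversibly inhibited peptide, so it could make users throw away good stock. Calcium binds this peptide and blocks killing, and activity lost in the freezer can return on chelation. A buffer with no added calcium does not rule this out.

First, split the sample from each container. Leave one portion as it is, and premix the other with EDTA to give 20 µM of each in the assay. Prepare a buffer blank and a 20 µM EDTA blank, which both formats can share. Include fresh peptide of the same sequence with EDTA to verify the assay and set your pass mark.

Next, run everything in replicate in low-salt buffer at pH 4, with matched volumes and around 10,000 cells per tube. Plate after four hours at 37°C.

Then calculate 100 × (1 − sample colonies / blank colonies), using the EDTA blank for samples containing EDTA and the buffer blank for the rest. This accounts for any harm from the chelator alone. Plot killing as stored and recoverable killing separately.

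Where a sample still fails, repeat with 40 µM EDTA and a 40 µM blank. Count it as spoiled only after repeated failure in runs where fresh peptide kills and EDTA alone does not. Where a sample recovers, supplement one rescued mixture with 0.5 mM calcium chloride and another with 0.5 mM magnesium chloride. Loss of killing with calcium only supports calcium inhibition.

Finally, base the expiry on recoverable killing and state on the label that EDTA is needed. Users who cannot include a chelator need a date from the other curve.

Recovery after storage has only been described qualitatively, and trace calcium is the inferred cause. Your own curves will have to establish how quickly activity falls and how much returns.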